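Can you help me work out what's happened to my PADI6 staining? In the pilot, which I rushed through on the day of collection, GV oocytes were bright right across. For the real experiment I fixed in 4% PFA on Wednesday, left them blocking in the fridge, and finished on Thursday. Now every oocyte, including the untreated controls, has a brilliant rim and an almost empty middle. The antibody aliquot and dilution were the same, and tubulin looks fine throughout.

My best bet is the overnight wait. PADI6 sits on lattices throughout the cytoplasm, but after PFA fixation, a night in buffer before staining can leave a false rim and an empty middle, probably because incompletely fixed protein redistributes. Tubulin is much less affected, so it can look fine regardless. The rim in your controls points to preparation, and the pilot is probably closer to the truth.

These are the causes I'd consider, in order:

1. The overnight hold changed the pattern. Go into primary on collection day, for one hour at room temperature, since overnight primary can give the same rim. If you must pause, hold in buffer at 4°C after the primary.
2. The oocytes were fixed more heavily, limiting antibody access. A rushed pilot often gets less time in PFA, and fixative carried into the block can keep working overnight. Time the fixation, 30 minutes at room temperature, and wash through three large drops.
3. Permeabilization was weaker, or more oocytes shared the same antibody drop. Use 0.5% Triton for 20 to 30 minutes, and match the pilot's numbers and volume.

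Waiting doesn't have this effect in every lab, so check by splitting one collection of untreated oocytes four ways, with about ten each: the pilot's fixation or Wednesday's, each stained immediately or after overnight blocking. If fixation was identical, compare permeabilization instead. Whichever change brings back the rim is your culprit.

Before that, reimage an existing oocyte at the pilot's settings, because turning down the gain for a brilliant rim can hide interior signal.

If the rim persists with prompt staining, try larger antibody volumes with gentle rocking. The fallback is staining sections, which exposes the centre directly and settles where the protein is.

You can try repermeabilizing and restaining Wednesday's oocytes as a test, but that won't restore protein that has moved, and I'd repeat the experiment before measuring any treatment effect on PADI6.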